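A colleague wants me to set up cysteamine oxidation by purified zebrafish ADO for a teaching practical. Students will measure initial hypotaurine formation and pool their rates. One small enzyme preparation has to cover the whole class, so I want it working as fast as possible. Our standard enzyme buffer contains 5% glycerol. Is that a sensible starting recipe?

I should compare 0%, 5% and 55% glycerol first, measuring initial hypotaurine formation in triplicate with enzyme-free blanks and glycerol-matched standards. Mouse ADO runs about sevenfold faster in 55% at low cysteamine and 2.5-fold faster at saturation, perhaps through better substrate positioning at the iron. Our buffer could therefore waste activity, but the fish enzyme needs its own test. Sucrose, PEG-200 and bovine serum albumin inhibit mouse ADO, so I will skip those. I will adopt the best glycerol level only if its gain exceeds the scatter, and give every bench the same percentage.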